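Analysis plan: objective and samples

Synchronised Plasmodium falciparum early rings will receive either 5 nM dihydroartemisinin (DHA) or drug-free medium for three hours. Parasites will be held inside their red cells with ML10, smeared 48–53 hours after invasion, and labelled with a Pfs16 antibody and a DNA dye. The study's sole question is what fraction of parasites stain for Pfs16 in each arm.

We will score the stain directly, calculating 100 × Pfs16-positive parasites / all parasites examined, with the same positivity threshold in both arms.

Gametocyte counts or an independent reporter would be needed to infer same-cycle sexual conversion, because a mild DHA pulse on early rings can raise Pfs16 positivity while those measures stay about level. Here the quantity sought is staining itself, and whether the labelled cells ever become gametocytes cannot alter it. We will therefore compare the arms as usual and report the outcome as percentage Pfs16 positivity.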